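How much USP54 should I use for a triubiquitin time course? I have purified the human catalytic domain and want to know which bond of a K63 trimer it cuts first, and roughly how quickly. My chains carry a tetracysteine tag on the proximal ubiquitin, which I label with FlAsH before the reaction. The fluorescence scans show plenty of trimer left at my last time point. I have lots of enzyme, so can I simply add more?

Change the label first. FlAsH impairs USP54, so your gels can understate cleavage, and extra enzyme would only conceal that. Desalting may not help, since it is unclear whether free or bound dye is responsible.

Rebuild the trimer using an acceptor ubiquitin whose last glycine is replaced by a short tail with one cysteine. Label it with 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP for an hour at room temperature. Quench with 5 mM DTT, then clean up by dialysis and size exclusion.

Choose your enzyme concentration on unlabeled chains, starting from 300 nM USP54 and 3 µM substrate in PBS with 5 mM DTT. Before optimizing further, digest labeled and unlabeled chains side by side and check by Coomassie that they disappear equally fast.

Then sample from 1 to 60 minutes. Early fluorescent monoubiquitin means the cut was beside the proximal ubiquitin, whereas early fluorescent diubiquitin means it was distal. Fit the fraction of trimer remaining to exp(−k_obs·t) for an apparent rate.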